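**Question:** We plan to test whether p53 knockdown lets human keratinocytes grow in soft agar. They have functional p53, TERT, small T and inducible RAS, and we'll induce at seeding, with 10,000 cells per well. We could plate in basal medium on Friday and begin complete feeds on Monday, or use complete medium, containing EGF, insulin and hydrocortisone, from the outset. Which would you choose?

**Best answer:** Consider what the cells never experience in your second schedule: going short of anything. When an assay leaves out the cue for a response, the ability to respond goes unseen. Mouse pups on spotless bedding often fail to approach their mother, probably frozen by unfamiliarity, although they approach when the floor smells of home.

For p53, the missing cue could be deprivation. Without it, your controls might grow freely, shrinking the gap between lines and persuading you that p53 loss does nothing.

Mammary epithelial cells with those same constructs have this problem. Uninterrupted EGF, insulin and hydrocortisone can support colonies despite intact p53, while a three-day gap at the start suppresses controls and reveals the knockdown's advantage. I can only suspect it in keratinocytes.

I'd take the Friday-to-Monday schedule, with some fully supplemented wells beside it in the first run. Wash the cells, leave all three supplements out of both agar layers and the overlay, and keep inducer in everything. Restore the usual concentrations on Monday. Look for sparse controls and plentiful knockdown colonies at three weeks. If neither grows, check viability and shorten the gap.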